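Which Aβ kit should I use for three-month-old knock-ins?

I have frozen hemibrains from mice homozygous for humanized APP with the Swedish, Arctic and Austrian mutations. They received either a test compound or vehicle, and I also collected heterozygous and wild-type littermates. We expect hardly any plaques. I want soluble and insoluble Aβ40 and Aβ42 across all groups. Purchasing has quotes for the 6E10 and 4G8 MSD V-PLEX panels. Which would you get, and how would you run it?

A quick decision from the epitope map could cost you the more sensitive kit. Arctic sits within the 4G8 site and spares the 6E10 site, yet 4G8 is reported to be more sensitive in young homozygous brain like yours. Binding can survive a substitution, and background, accessibility and peptide forms all matter. For instance, 4G8 can see N-terminally truncated Aβ that 6E10 misses, though that explanation is unproven here.

If you can get just one, get 4G8, which also recognizes the mouse Aβ in your wild types. The ranking rests on one laboratory's word and the margin is unknown, so preferably check both:

1. Homogenize in Tris-buffered saline and spin at 100,000 g for one hour. Save the supernatant, then extract the pellet in 5 M guanidine for three hours.
2. Make a homozygote pool of each fraction and give both kits identical aliquots.
3. Titrate from undiluted soluble extract and 1:20 guanidine extract. Plaque-rich tissue would need more dilution. If you add fluids later, start 4G8 with plasma at 1:4 and cerebrospinal fluid at about 1:25.
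4. Match guanidine in the standards, remembering that 1:20 leaves 250 mM.
5. Select the kit that quantifies your extracts at the greatest dilution with acceptable linearity and spike recovery, judging Aβ40 and Aβ42 separately. Synthetic standards alone cannot settle this.

Good sensitivity does not guarantee accurate concentrations. If knock-ins show less Aβ40 than wild types, either altered cleavage or weaker binding could be responsible, so calibrate with matching synthetic peptides before comparing genotypes in absolute terms.

Report Aβ42/Aβ40 as well. If both readings equal k times the true concentration, k cancels. It should also cancel in compound-to-vehicle fold changes within homozygotes, but may not in heterozygotes, which mix mouse and mutant peptides.

Recheck the ranking if you change age, mutation, extraction or platform, and do not apply it to blots or staining.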